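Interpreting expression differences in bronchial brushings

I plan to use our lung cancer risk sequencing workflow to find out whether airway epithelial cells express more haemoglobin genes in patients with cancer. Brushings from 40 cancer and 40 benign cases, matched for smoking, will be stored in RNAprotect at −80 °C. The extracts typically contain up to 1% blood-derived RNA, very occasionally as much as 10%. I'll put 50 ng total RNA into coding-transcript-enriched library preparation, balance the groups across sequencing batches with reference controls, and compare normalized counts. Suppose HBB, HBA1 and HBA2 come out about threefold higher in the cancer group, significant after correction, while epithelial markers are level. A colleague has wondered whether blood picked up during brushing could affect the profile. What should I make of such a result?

Let's ask which cells could supply these reads. Globin transcripts make up a large share of whole-blood messenger RNA, often half or more, because reticulocytes are packed with them. Airway epithelium makes very little. Even at 1% blood RNA, we would expect blood to supply most of our globin counts, and coding enrichment retains them.

How much extra blood would we need? Going from 0.3% to 0.9% gives a threefold rise, entirely within our usual range. Meanwhile, the epithelial share falls from 99.7% to 99.1%, so epithelial markers look level. Airways in cancer patients could easily bleed slightly more, through friability or more extensive sampling, and a few 10% samples could also lift the mean. Smoking matching and batch balancing address neither.

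We might worry about the risk score too, but a little blood barely alters most genes, so category changes are much less likely. That tolerance doesn't protect a comparison of globins themselves.

So we should read this result as most likely more blood in the cancer brushings, and make no claim of epithelial upregulation. We can check whether ALAS2, SLC4A1 and AHSP track the globins sample by sample, and whether the difference disappears after accounting for them. An epithelial claim would need in situ hybridisation with an epithelial marker, or sorted cells freed of blood.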